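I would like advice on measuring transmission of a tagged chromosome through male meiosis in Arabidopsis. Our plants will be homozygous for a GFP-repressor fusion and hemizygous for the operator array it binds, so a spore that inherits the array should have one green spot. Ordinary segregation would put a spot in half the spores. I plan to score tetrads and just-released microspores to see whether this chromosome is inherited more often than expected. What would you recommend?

The usual approach is to call every spore with a spot a carrier, but at these stages noncarriers typically have a spot too. Arabidopsis meiocytes, tetrad spores and young microspores produce one green dot of their own. Normal segregation could thus look like nearly complete transmission.

That dot disappears at the mid-uninucleate stage, which makes later spores worth trying. Centromere counting with WOX2-driven CENH3-GFP works in late uninucleate spores, though it undercounts somewhat. Your reporter may have a different window, and experience is mixed across labs, so test it directly.

Using one set of imaging settings, examine nontransgenic plants and diploids homozygous for both array and reporter, from tetrads through binucleate spores. Look for a stage with no dot in the former, one in most nuclei of the latter, and no extras. The homozygotes also reveal how often you miss a real array.

If a stage qualifies, take whole-nucleus stacks of three replicates of at least 100 spores, and compare the hemizygotes' positive fraction with half that of the homozygotes. Otherwise, measure transmission by genotyping backcross progeny.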